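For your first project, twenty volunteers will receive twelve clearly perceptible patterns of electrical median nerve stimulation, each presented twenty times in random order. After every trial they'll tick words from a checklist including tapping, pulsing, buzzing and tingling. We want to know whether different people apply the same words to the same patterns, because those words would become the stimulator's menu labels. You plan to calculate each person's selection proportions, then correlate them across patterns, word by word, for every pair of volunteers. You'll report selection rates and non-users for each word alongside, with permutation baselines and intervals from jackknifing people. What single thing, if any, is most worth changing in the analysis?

A menu label works if different people feeling the same pattern choose the same word, so I need to check whether my statistic rewards exactly that.

Trial noise could weaken the correlations, but twenty presentations give each proportion a standard error of at most about 0.11, small beside the contrasts a useful label should show. The patterns are clearly perceptible, and random order spreads adaptation across them. My 190 pairs aren't independent, but jackknifing people deals with that. Someone who never ticks a word gives an undefined correlation, and reporting non-users keeps those omissions visible.

What remains is that correlation ignores each person's mean and scale. Suppose one volunteer ticks buzzing on 90% of trials for the fast patterns and 30% for the rest, while another ticks it on 30% and 10%. For tingling, suppose they swap those rates. Both words correlate perfectly, yet one person usually calls the fast patterns buzzing and the other usually calls them tingling. With near-synonyms on the checklist, that sort of preference is quite plausible.

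Would my accompanying results catch it? Neither person is a non-user, and the overall selection rates for the two words are identical. Individual rates would hint at the problem, but the agreement score would still be perfect. Permuting patterns would only confirm that both people track the stimuli. So I could report excellent agreement for a label that half the users seldom choose.

That risk bears directly on the menu, so my one change would be to replace ordinary correlation with an absolute-agreement measure, the concordance correlation coefficient, calculated on the same proportions for each word and pair. It still rewards tracking the same patterns, but penalizes differences in how often people apply the word. I would keep the rates, non-user counts, permutations and jackknife as planned.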